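"The compound is inactive," you might say, when healthy rat insulin-producing cells fail to divide after a glucocorticoid. But if they first waited nearly a week in serum-free culture, you could be wrong. Dosed in the first three days, they respond. Why waiting matters is unknown.

Or take a probiotic E. coli being checked for safety. Raise it in rich broth and blood serum kills it, yet raise it on glucose and salts and it can thrive in that serum. This too is unexplained. In both cases, the outcome was partly settled before testing began.

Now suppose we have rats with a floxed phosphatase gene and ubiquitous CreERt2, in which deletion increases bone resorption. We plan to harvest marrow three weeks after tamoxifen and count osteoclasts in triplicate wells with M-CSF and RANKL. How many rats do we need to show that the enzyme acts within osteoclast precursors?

Before calculating, notice that our groups have different backgrounds, and backgrounds can persist. The rat supplies the broth, and those three weeks are the wait. If mutant tissues prime the precursors, we will overestimate the intrinsic effect, and each additional rat will repeat the error.

In mice, global loss of salt-inducible kinases gives more osteoclasts in culture, whereas deletion in the dish gives no detectable change, so carry-over may account for everything. In rats that is only a suspicion, but no sample size makes this design evidence of autonomy. Pilot uninjected Cre-positive and Cre-negative donors, splitting each preparation between vehicle and 4-hydroxytamoxifen before RANKL. Start from the mouse conditions, 300 nM for 72 hours, and check deletion and viability. Then calculate animal numbers from the variability of those paired differences.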